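It would be easy to read unchanged carbon monoxide in a mouse's lung as proof that a drug meant to release it there had failed. Yet such doses can work. The organ already holds a large, variable amount of the gas, which probably obscures a brief addition.

My other reading concerned kidney cells without the signalling protein Rac1. Their contraction regulator RhoA is overactive shortly before division, but extracts look ordinary unless the cells are first brought to that stage together. In both accounts, the interesting fraction is measured along with an uninformative majority.

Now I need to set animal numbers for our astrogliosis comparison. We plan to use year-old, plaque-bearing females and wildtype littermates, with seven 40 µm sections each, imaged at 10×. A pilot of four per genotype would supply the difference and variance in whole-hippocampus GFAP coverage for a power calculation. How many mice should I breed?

That calculation would rest on an average over dissimilar parts, and averaging shrinks an effect confined to one of them. My plaque-side clusters resemble the added gas or the cells nearing division, and the remaining astrocytes are the majority. The match is incomplete, though, because my majority may actually lose GFAP. Total coverage can thus fall below wildtype amid clear focal astrogliosis. I could breed far too many mice chasing a muted difference, or power the experiment to detect a decrease and misread it.

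Published results are mixed, with increases more common, so the pilot must show what our line does. I'll size-filter each thresholded mask, trying 1400 µm² first, and fix a cutoff that retains clusters and rejects most solitary astrocytes before comparing genotypes. I'll calculate clustered and total coverage by subregion, base animal numbers on the clustered measure's variance and the smallest difference worth detecting, and report both, whichever way each goes.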